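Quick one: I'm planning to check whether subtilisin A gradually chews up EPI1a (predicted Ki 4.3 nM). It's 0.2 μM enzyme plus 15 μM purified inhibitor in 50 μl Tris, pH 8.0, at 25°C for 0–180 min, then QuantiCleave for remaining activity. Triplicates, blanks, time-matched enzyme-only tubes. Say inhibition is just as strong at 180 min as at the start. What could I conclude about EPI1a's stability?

The thing to work out is how much EPI1a would have to disappear before you noticed. You have 75 inhibitor molecules per enzyme, at about 3,500 times the predicted Ki, so only around 0.03% of the subtilisin starts out free. If 90% of the inhibitor were destroyed, you would still have 1.5 μM against 0.2 μM enzyme, leaving about 0.3% free. Both would look like complete inhibition. Dilution and substrate competition in the assay will shift those figures somewhat, but activity would not clearly return until something like 98% had gone.

That means each enzyme molecule could chew through dozens of inhibitor molecules over three hours and still give you a flat line. The enzyme-only tubes account for subtilisin losing activity by itself, but cannot reveal this.

I'd titrate the inhibitor first, then run the time course near 1:1, choosing a ratio that gives roughly 80–90% inhibition so that modest losses show up as recovered activity. Also follow intact EPI1a by reducing Tricine SDS-PAGE or mass spectrometry, since a nicked Kazal domain can stay held together by its disulfides. Quench with acid or PMSF first so that subtilisin cannot digest it during denaturation.

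From the current design, you could conclude only that enough active inhibitor remained at 180 min to block the enzyme. You couldn't tell whether EPI1a was stable or mostly degraded.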